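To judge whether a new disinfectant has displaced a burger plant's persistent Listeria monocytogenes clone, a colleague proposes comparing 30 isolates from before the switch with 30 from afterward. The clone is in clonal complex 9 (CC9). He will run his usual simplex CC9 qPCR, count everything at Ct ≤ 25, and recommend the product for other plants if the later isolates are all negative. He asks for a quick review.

Those negatives could include survivors. Members of a meat-plant CC9 clone can lack the assay's target, lmo1118, and then test negative, making the disinfectant look successful. Weak signals from other complexes can also pass his cutoff.

For both periods, he should accept only clear positives, starting at Ct < 18, and test the rest for the plant's other complexes. Whatever remains needs prs/plcA species qPCR and genome sequencing to establish its complex and relatedness. He should base his recommendation on the completed counts, including clone members recovered by sequencing.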